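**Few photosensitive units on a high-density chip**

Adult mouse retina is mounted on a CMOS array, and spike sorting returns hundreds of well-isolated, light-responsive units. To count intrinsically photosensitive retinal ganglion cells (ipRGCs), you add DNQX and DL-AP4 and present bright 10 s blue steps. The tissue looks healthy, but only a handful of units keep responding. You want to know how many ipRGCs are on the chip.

**Likely cause:** Weak melanopsin currents probably alter synaptically driven firing without producing spikes alone. However dense the electrodes, expect blockade to reveal only about a third of putative ipRGCs, probably mostly M1 cells.

**Fix:** Add a second classifier to your next preparation, before any drugs.

1. Make melanopsin-high and melanopsin-low spectra matched for both cone opsins. Both must transiently saturate rods.
2. After 90 minutes of dark adaptation, interleave ten 10 s steps of each, with 80 s dark gaps.
3. Pass units firing more to the high spectrum in the last 5 s or following 10 s (t-test, p < 0.0025), without an equivalent increase in the first 0.5 s.
4. Run blockade as before, and **accept units passing either test**. The groups barely overlap, so demanding agreement discards nearly everything.

**If trouble persists:** Widespread onset differences suggest poor matching or insufficient brightness. Results vary between laboratories, so check both tests in melanopsin-knockout retinas. Roughly a third of positives could be false, and a spectral pass does not prove intrinsic photosensitivity.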